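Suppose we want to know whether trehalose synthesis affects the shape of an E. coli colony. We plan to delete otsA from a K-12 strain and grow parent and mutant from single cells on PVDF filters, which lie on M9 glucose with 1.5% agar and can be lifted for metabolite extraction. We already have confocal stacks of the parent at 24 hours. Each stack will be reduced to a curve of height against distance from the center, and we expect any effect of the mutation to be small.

Before making the mutant, delete the flagellin gene, fliC, from the parent. Hard agar stops cells from swimming through the gel, but these cells lie on top of a filter. There they can still move, probably in a thin liquid film, and within a day their colonies become asymmetric and variable. Averaging around the center then blends unlike profiles and can conceal a small effect. Without flagella, colonies are reproducible and axially symmetric.

1. Give the ΔfliC parent a constitutive chromosomal fluorescent marker. Build the otsA deletion and any reporters in it, and use it as the control. Retain adhesin and matrix genes. Removing phase-variable flu or fimA is unnecessary and might itself change shape.
2. Grow each strain for five hours in LB, then dilute about 1:5,000 into M9 with 0.5% glucose.
3. Shake for 16–22 hours at 37°C, back-diluting to hold OD600 below 0.6.
4. Filter cells onto sterile 5 mm discs of 0.45 µm PVDF, at a dilution that gives single, well-separated founders under the microscope.
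5. Immediately place the discs, cells upward, on M9 glucose with 1.5% agar, poured at 8 mL per 35 mm dish. Incubate at 37°C.
6. Image a pilot of wild-type and ΔfliC colonies at 24 hours. Require circular outlines and matching profiles in different directions before averaging radially, then overlay independent replicates.
7. Compare mutant and control in height, diameter and local slope, since curvature alone may differ.

Match ages closely, because growth turns from exponential to linear at around 24–32 hours. Measure the outer surface, as oxygen-dependent fluorescent proteins stay dark in the anoxic interior.

Support for the deletion is qualitative and limited to one K-12 background, membrane and medium, so repeat the pilot when conditions change. The deletion is unsuitable for studying motility or native architecture that depends on flagella, which also form part of the matrix.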